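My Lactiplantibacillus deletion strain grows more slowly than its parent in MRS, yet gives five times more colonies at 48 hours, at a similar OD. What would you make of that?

My best bet is that the mutant survives stationary phase better because it acidifies the medium less, or later. MRS contains 2% glucose, and the parent can take it below pH 4 within a day, then sit dying in lactic acid. Dead cells still scatter light, so OD hides the loss. A slower grower may simply be earlier on the same death curve, so I wouldn't yet call this a survival function of the gene.

The next possibility is real tolerance, since slow growth or the deletion itself may induce stress responses. The other is a difference in colonies per OD unit. A chain or clump gives only one colony, and smaller cells give more colonies at the same OD. That moves up the list if your gene affects the cell envelope or division.

Look at both strains under phase contrast first, as it takes minutes. Then start three independent cultures of each at matched OD, and measure pH, OD and CFU in exponential phase, at each strain's entry into stationary phase, and at 24, 48 and 72 hours. Similar peak counts followed by an earlier fall in the parent indicate death, and if the curves overlap when aligned to stationary phase entry, it is just timing. A fivefold gap in CFU per OD throughout points to size or clumping.

To separate acid exposure from tolerance, harvest both in early stationary phase, resuspend each in both strains' filtered spent media, and count at 0, 6 and 24 hours. If survival follows the medium, the mutant makes a milder environment. If it follows the strain, the mutant is tougher. MRS with 0.5% glucose and 100 mM MES at pH 6.5 should shrink any gap caused by acid.

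If tolerance holds up, complement the deletion or test an independent mutant before crediting the gene. For routine comparisons, sample at matched growth phase.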